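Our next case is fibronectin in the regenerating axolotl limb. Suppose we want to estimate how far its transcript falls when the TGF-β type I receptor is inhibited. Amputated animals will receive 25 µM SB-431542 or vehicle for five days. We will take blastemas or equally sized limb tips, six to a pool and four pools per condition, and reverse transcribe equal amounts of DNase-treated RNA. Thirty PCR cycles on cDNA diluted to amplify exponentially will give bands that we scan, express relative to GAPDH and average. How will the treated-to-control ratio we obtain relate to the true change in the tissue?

I'll follow the fibronectin message from the limb to the scanned band. It starts in wound epidermis and the underlying mesenchyme, and my first question is whether the cut captures comparable tissue. If controls had large blastemas and treated animals only mature stump, I would be comparing different tissues, with GAPDH-rich muscle exaggerating the fall. At five days, though, there is little outgrowth, so equally sized tips should both consist largely of wound epidermis and adjacent stump. I expect a modest effect if the cutting depth is consistent.

Some message is then lost in extraction, and some is never reverse transcribed. Those fractions should be similar in both conditions and cancel in the ratio, while DNase removes genomic template. In the PCR, a plateau would compress the difference, and thirty cycles could easily cause one. But the cDNA is diluted to amplify exponentially, so provided that holds for both genes and the scan is unsaturated, band intensity follows input. Different efficiencies for the two primer pairs also cancel between conditions.

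Finally, I divide by GAPDH. Could the inhibitor lower that too, or depress transcription generally? To erase a threefold fall in fibronectin, GAPDH would itself have to fall threefold as a share of total RNA. A selective receptor inhibitor is unlikely to do that, and a 20% drop would only move a true ratio of 0.33 to about 0.42. Since equal amounts of RNA go in, a large shift would also show in the raw GAPDH bands.

I therefore expect the treated-to-control ratio to approximate the true relative change in fibronectin transcript, with the right direction and roughly the right size. As a rough guide, a twofold fall should be visible, while a 20% fall may be lost in densitometry noise. The number describes the whole sampled tip, including any change in its cell populations caused by the inhibitor.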